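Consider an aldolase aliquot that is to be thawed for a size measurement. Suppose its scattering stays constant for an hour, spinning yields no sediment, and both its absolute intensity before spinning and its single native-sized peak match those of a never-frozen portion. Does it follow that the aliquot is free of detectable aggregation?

Scattering intensity depends on both the amount and the mass of particles. Assuming dilute, small particles, I ∝ ΣcᵢMᵢ, where c is mass concentration and M is molar mass.

Any unchanging population therefore gives constant I, which is why aggregates formed during freezing can hide behind flatness. However, suspended aggregates would raise I or add a larger peak, while settled ones would leave sediment and deplete the native signal.

This aliquot matches its unfrozen reference and has no sediment, which excludes both possibilities. Accept it as free of detectable aggregation and proceed.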